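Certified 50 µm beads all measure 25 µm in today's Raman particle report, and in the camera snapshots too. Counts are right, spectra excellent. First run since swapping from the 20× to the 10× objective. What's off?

The software is almost certainly still using the 20× calibration. At 10×, each bead spans half as many pixels, so the old scale turns 50 µm into exactly 25 µm. The snapshots share that calibration, while the spectra don't depend on it.

Select the 10× in the software and check that the saved particle method doesn't override it, since a manual turret often can't report a swap. If it already says 10×, its stored calibration was probably copied from the 20×. Image a stage micrometer and recalibrate in both directions, so that the micrometres per pixel come out at about twice the 20× value. Without a micrometer, move the stage 200 µm and measure how far a bead shifts on screen. A reading of 100 µm confirms the error. Then remeasure a few beads.

Today's sizes should be recoverable. Keep the originals and reprocess with the correct scale, or multiply lengths by two, areas by four and calculated volumes by eight. Redo the size classes and scale bars, and check any minimum size setting, because a 10 µm cutoff will really have excluded everything below 20 µm.

Rerun any real samples measured this way, since the wrong scale can also upset image stitching and make the laser miss small particles.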